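Twenty minutes in phosphate-buffered saline can kill Candida albicans cells that cannot make the sugar trehalose, probably by osmotic shock. Because saline is a routine diluent for colony counts, the mutant appears to have had fewer living cells than it did. A supposedly neutral holding solution can thus be a treatment, and one that affects genotypes unequally.

Consider a case from cell physiology.

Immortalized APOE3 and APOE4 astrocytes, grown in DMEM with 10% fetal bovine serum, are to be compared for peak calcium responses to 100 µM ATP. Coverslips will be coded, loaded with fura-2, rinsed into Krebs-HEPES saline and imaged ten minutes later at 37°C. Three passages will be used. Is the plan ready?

Krebs-HEPES corresponds to the diluent, and the two APOE lines to strains that may tolerate it differently. The analogy cannot tell us which line will react, or how. As it happens, APOE3 peaks rise within 2-5 minutes of serum removal, probably through loss of lipoproteins, while APOE4 peaks barely move. The plan would therefore erase APOE4's roughly 2.5-fold lead.

The remedy here is serum, where the yeast needs osmotic support. Add 10% fetal bovine serum, from one lot, to the washes, bath and ATP solution, and allow 20-30 minutes in it after loading. Record five-minute serum withdrawal as a separate condition.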